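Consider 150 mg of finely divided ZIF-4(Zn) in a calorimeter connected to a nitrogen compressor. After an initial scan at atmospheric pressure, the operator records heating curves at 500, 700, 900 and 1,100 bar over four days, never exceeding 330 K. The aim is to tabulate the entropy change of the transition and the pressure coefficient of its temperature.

The initial scan cannot serve as the reference for this series. Although the conditions seem mild, published stability limits depend on the pressure medium. Nitrogen penetrates ZIF-4, and about a day near 1 kbar can raise its ambient transition by tens of kelvin and leave over half the mass inactive. Some becomes a dense polymorph that evacuation is unlikely to restore.

Characterize the recovered powder as a new substance. First find its ambient transition, using a wide scan because the peak may be ten times weaker. Then refine diffraction patterns from above and below that temperature to obtain the dense and untransformed shares of total mass. Subtract both from one to obtain f. Tabulate ΔS(total) = Q/(mT), where Q is peak heat and m is total mass, together with ΔS(active) = ΔS(total)/f. Unquantified inactive matter makes the second figure a lower bound.

Early runs may have caught the powder while it was changing, so repeat them once timed exposures establish a plateau. Obtain dT/dp from pressurized runs alone. List the recovered ambient point beside them, but leave it unfitted, because venting probably changes the gas content.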